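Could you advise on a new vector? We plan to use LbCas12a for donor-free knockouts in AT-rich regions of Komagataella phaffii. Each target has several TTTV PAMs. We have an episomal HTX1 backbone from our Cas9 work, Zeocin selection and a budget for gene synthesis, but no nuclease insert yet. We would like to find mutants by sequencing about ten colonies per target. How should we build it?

Most people would worry first about finding target sites, but your PAMs take care of that.

I would concentrate on the fact that a new protein is entering a system developed around another. It is tempting to fill in the unspecified details, such as tags and codons, from the old design, or to choose each on its reputation. Yet these choices can depend on the protein and on each other, so individually respectable parts may make a poor whole.

For you, those details are the nuclear localization signal and the gene sequence. A bad match would give transformants with few edits, and you would probably blame the guides. At 4% editing, a ten-colony screen comes up empty about two times in three.

The warning comes from MAD7, a relative of your enzyme. In this yeast it usually does almost nothing with Cas9's SV40 signal, whereas the host's Set7 signal gives about 20–90% editing, depending on which human-codon version carries it. The reason is unknown, and LbCas12a may have other preferences, so you need a pilot.

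Order two or three coding versions without stop codons, and forbid the vendor to reoptimize them. Fuse each in frame to Set7 or to SV40, followed by a stop. Give all of them the same GUT1 guide, and record transformant yield against empty vector. Score 40–70 random colonies for poor growth on glycerol, and sequence several. Adopt the winning sequence and signal as one unit, and use its edited fraction to judge whether ten colonies will do.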